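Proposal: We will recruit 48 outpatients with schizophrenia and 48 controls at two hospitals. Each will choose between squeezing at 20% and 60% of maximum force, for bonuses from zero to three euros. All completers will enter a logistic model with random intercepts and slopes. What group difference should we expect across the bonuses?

Review: "All completers" puts people who may never respond to the manipulation into one estimate with those who do. A background that does not respond to the manipulation tends to obscure change in the remainder. This is probably why a drug releasing carbon monoxide can work in mice without measurably raising tissue levels: the assay also counts a large natural pool.

The background here is anyone who takes the harder squeeze on every trial. With more such people among patients, expect a patient excess at zero bonus and little difference at three euros, even if the other patients work less for it.

This subgroup can be around three times as prevalent in patients, although some laboratories find no imbalance, so measure it. Random effects may not accommodate it. Please commit to tabulating always-hard responders by group, testing the counts with Fisher's exact test, and presenting contrasts at each bonus with and without them. Specify which fit is primary, and recruit enough to retain power after losing a quarter of the patients.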